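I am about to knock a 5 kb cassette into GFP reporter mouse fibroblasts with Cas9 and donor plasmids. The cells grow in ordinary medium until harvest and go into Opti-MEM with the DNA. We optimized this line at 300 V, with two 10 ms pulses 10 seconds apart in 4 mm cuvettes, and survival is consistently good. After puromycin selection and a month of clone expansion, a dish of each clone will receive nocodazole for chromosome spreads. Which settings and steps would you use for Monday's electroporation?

Use your established 300 V program. Nocodazole calls for a lower voltage when fibroblasts have spent the night in it before being pulsed. In that state, a normally safe 300 V can kill most of them, and about 250 V after a 15-hour arrest is a better starting point. Your cells will not meet the drug until a month after electroporation. On Monday they will be in the same condition as the cells you optimized on, so lowering the voltage could simply cost you DNA delivery.

1. Prepare ethanol-washed plasmids at about 2 µg/µl. Clean, concentrated DNA helps survival when the constructs are large.
2. Harvest the growing cells and suspend about two million in 250 µl Opti-MEM with 20 µg total plasmid.
3. Deliver your two 10 ms pulses at 300 V, 10 seconds apart. Across 4 mm, that is 750 V/cm.
4. Plate into ordinary medium, and seed the same number of unpulsed cells alongside.
5. On Tuesday, divide the live count in the pulsed dish by the live count in the unpulsed dish to confirm that survival is in your normal range.
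6. Apply puromycin as usual and score editing after about ten days.
7. Expand candidate clones and check both junctions by PCR and sequencing. Resistance can persist without targeted insertion, and GFP can disappear through deletion. Then make your spreads as planned.

Nothing here needs changing. If you later want a higher knock-in rate, overnight arrest offers only a small gain and would mean retesting the voltage. Adding 70 µg/ml nocodazole to the cuvette of untreated cells is more promising, with perhaps a fourfold rise in apparent knock-in. Experience differs among labs, however, and that estimate comes from one reporter system, so you would need to check it against a matched DMSO control.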